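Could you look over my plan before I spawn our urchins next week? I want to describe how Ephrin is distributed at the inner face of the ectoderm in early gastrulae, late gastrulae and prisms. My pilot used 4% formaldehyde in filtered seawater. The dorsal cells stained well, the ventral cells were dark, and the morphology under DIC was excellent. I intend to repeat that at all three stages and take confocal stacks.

Please switch to PEM fixative before collecting the series. The inner face of the ectoderm bears cytonemes, very fine projections that hold most of the Ephrin signal. Your fixative loses them while sparing the dorsal pattern and overall shape, so the pilot could not have warned you. Ordinary buffered formaldehyde and methanol have the same fault.

1. Freshly prepare 4% formaldehyde in PEM, which is 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8.
2. Remove all the seawater you can from live embryos, since its calcium ties up EGTA.
3. Fix for 20 minutes in 20 or more volumes at room temperature, treating every stage identically.
4. Rinse gently with PBS, block, and label Ephrin and actin.
5. Image side views extending at least 15 µm below the basal surface. Look for double-labeled dorsal threads, with ventral threads as your Ephrin-negative control.

The buffer choice and timing have worked in urchins, but the other settings are standard starting values. Rehearse with phalloidin alone, and confirm long projections and an intact blastocoel.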